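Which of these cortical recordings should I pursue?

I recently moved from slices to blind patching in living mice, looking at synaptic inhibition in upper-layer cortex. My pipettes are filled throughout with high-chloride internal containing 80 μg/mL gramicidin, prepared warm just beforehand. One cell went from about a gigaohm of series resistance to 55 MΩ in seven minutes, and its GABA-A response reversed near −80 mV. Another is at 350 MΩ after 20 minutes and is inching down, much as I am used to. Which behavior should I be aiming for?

Best answer: A snap judgment would reject the fast cell as ruptured and give the slow one a full hour, losing both a good recording and another 40 minutes.

Your first cell behaved as expected. With that solution in vivo, successful patches show roughly a twentyfold resistance drop inside 10 minutes. A rupture would have let in pipette chloride and pushed the reversal abruptly and persistently toward 0 mV, whereas yours was strongly negative. You can confirm integrity by breaking in at the end and looking for that shift.

Let the second cell go. Patches that have not reached 100 MΩ by 10 minutes after the gigaseal reportedly never turn into useful recordings, and a gentle decline is no reason to linger. From now on, time every seal, collect data at a plateau below 100 MΩ, and change pipettes when a cell misses the deadline.

The evidence for that exact deadline is thin, so graph resistance over time for every early attempt. If successes tend to arrive at the last moment, watch a few stragglers to see whether extra time actually helps.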